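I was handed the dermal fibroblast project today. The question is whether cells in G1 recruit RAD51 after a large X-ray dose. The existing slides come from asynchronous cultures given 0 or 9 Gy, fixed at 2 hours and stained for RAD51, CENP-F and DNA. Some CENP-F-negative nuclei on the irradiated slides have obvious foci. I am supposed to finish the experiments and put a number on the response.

CENP-F tells me a cell's phase when it was fixed, but my question concerns its phase when it was hit. Any G2 or mitotic cell that went on to divide has given me two damaged, 2N, CENP-F-negative daughters. I cannot count on the checkpoint stopping them all. A short EdU label would miss them because they had finished replicating, and more repeats would just reproduce the error. Above all, I need a parallel culture that cannot divide.

1. I will set up sham and irradiated dishes, each with vehicle or 50 ng/mL nocodazole. The drug goes in 1 hour before exposure and stays until fixation at 2 hours, including through any medium change. Treated shams should accumulate mitoses with no anaphases or telophases.
2. Early S cells have little CENP-F, so I will keep EdU present throughout and reject labeled nuclei. I will also reject mitotic and 4N cells, since cells slipping out of arrest can look like G1.
3. I will score about 200 G1 nuclei per set in each of three experiments, recording the positive fraction. For crowded foci, I will use total focus area times mean focus intensity per nucleus.
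4. I will calculate irradiated minus sham separately for drug and vehicle.
5. I will check that irradiated S/G2 cells still make RAD51 foci in the drug, and stain for RPA to see whether G1 nuclei contain resected DNA.

If the block removes the response, it probably came from damage before division. If the response holds, recruitment in G1 is supported, though completed recombination is not shown. A partial fall suggests both sources.

The evidence for this carry-over is narrow and indirect, so my own comparison must decide. Any much later time point will need live tracking, because long arrest itself damages DNA. For now, I can describe the old slides only as showing foci in cells that were in G1 at fixation.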